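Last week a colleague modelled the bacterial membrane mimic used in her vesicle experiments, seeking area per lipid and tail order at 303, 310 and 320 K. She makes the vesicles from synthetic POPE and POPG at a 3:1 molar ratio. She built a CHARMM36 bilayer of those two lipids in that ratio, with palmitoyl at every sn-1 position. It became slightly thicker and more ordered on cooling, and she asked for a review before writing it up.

Natural extracts owe part of their fluidity to a spread of chain lengths and kink positions, much of it supplied by minor species. A model limited to the dominant lipids loses that spread and may also overstate saturation, so it can become too ordered when cold. The remedy in that case is to restore the measured saturated fraction and represent native 18:1 Δ11 with the more disruptive Δ9 isomer. That remedy has a mixed record across laboratories, and anyone using it should test it against a full-composition run.

Her vesicles, however, are made from two synthetic lipids, and both are in the simulation at the right ratio. No chains have been discarded. The model is 50% saturated because the sample is. Adding a lipid with two kinked tails would only make it less like her experiment.

She should keep the composition and finish as usual, discarding equilibration, estimating uncertainty from independent runs and comparing with any measurements on her vesicles. Modest thickening and ordering are what a fluid bilayer normally shows as it cools.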